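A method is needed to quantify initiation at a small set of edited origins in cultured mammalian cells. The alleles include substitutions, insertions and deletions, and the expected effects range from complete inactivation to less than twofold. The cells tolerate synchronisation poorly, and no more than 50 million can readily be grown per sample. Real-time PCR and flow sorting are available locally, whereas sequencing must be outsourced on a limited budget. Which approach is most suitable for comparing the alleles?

Short nascent strand qPCR is the best fit. It measures local initiation in asynchronous cells, needs no sequencing, and is feasible with 50 million cells, although differences below twofold require careful replication.

Harvest exponentially growing cells and extract DNA under RNase-free conditions. Heat-denature it, collect strands of roughly 0.5 to 2 kb from a neutral 5 to 30% sucrose gradient, and perform two or three rounds of T4 polynucleotide kinase treatment and lambda exonuclease digestion. Quantify against genomic DNA standards, normalise to an unedited origin, and monitor an origin-free site for background. An aliquot treated with RNase before digestion reveals resistant DNA, which matters particularly at G-rich sequences. Pilot the method on wild-type cells, aiming for about tenfold enrichment, and pool harvests if yield is limiting.

Amplicon placement is critical, because insertions and deletions change the distance to the start site and can alter signal without altering firing. Use amplicons in unchanged sequence on both sides, match their distances where possible, and compare the profiles. Length-matched neutral replacements make good controls. Edits should be homozygous or distinguishable by allele-specific primers, since a remaining wild-type copy dilutes the effect.

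Use at least two independent clones per allele and three preparations per clone, with wild type in every batch and identical size cuts. A 1.5-fold change is only about 0.6 cycles, so let the variation between pilot preparations decide whether more replicates are needed.

For independent support, pulse with BrdU for about an hour, sort S-phase fractions, and assay the immunoprecipitated DNA by qPCR. This measures replication timing, which can remain unchanged when neighbouring origins compensate. If exonuclease background is the obstacle, immunoprecipitate short BrdU-labelled strands instead. Nascent strand sequencing is worth its cost mainly if initiation appears to relocate, while DNA combing with locus-specific probes gives per-molecule firing frequencies but is practical for only one or two key alleles.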